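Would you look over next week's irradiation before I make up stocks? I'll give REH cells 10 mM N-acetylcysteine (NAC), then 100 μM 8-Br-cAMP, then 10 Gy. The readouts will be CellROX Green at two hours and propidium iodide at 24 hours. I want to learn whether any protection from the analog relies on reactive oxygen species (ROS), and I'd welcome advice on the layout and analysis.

Your reagents are fine. NAC spoils this kind of experiment when the analog is 8-CPT-cAMP or 8-pCPT-2′-O-Me-cAMP, since either one kills REH cells alongside NAC even without irradiation. You are using 100 μM 8-Br-cAMP, and NAC adds no death with that in REH, so the standard design applies.

Lay out vehicle, analog, NAC and both on two plates, keeping the pH equal across wells, and irradiate one plate. For the CellROX positive control, treat spare cells with 25–50 μM hydrogen peroxide for 30 minutes.

For each treatment, divide irradiated viability by unirradiated viability and subtract the result from one. That gives the killing due to radiation. The share of it that the analog prevents is your protection, which you should work out separately with and without NAC.

Lower ROS with intact protection would argue against dependence, while a fall in both would support it and call for confirmation with a second scavenger. Make up the NAC and go ahead next week.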